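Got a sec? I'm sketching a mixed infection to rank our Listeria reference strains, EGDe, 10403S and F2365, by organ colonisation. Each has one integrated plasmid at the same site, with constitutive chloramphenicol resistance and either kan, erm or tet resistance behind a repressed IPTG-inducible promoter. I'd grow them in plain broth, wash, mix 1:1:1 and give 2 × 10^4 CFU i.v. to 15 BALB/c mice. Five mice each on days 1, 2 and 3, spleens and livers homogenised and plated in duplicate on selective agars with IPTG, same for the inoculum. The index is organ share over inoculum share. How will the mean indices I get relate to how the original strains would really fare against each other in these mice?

If your ranking came out wrong despite a perfect inoculum count, I'd look first at something that happens only after passage through the mouse. Bacteria from organs must switch on their marker as they meet the antibiotic, and stressed cells might do that less well than broth-grown ones. Any constant difference in plating efficiency cancels in your index, so the loss would have to be specific to both marker and host, and severalfold to overturn a clear ranking. That seems unlikely, since the bacteria are mostly actively growing on days 1 to 3 and IPTG acts quickly. You can check it by seeing whether the three selective counts add up to the count on chloramphenicol alone.

The next candidate is a fitness cost that appears only in vivo. Your design largely removes this: the insertion site and chloramphenicol gene are shared, and the distinguishing genes stay repressed in both broth and mouse. Slight leakiness is unlikely to rival real differences between these strains.

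Finally, a bottleneck could let one strain win by luck. However, each contributes about 6,700 CFU, and intravenous delivery puts much of that straight into the liver and spleen. Even after early killing, you should have roughly hundreds of founders or more per strain, so chance should add modest scatter without favouring any of them.

I'd expect your mean indices to be a good reflection of how the untagged strains would compete in these mice, for each organ and day, with only near ties unresolved. An index of 1 means a strain kept its share, and the ceiling is about 3 for an equal mix. For a fold advantage, divide one strain's index by another's within each mouse and take the geometric mean. A falling index means a strain is losing ground, even though its absolute numbers may be rising.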